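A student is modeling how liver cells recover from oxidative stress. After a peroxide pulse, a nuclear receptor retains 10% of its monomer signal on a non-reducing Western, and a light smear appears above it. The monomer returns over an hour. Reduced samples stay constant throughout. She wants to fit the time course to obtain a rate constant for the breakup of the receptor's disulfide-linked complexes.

**1. How do such blots arise?**

Oxidation can link a protein into larger species, or reversibly hide it from the antibody while it remains monomer-sized. Reduction reverses both. Her recovery curve could therefore mainly track returning antibody recognition.

**2. What should she fit instead?**

She needs complex fractions from diagonal gels. At each time point, she blocks thiols before lysis and runs a non-reducing lane. She reduces the excised lane, beginning with 500 mM DTT for 15 minutes at 65 °C and titrating to a plateau, then runs it across a second gel and blots. With D as the diagonal monomer signal and C as monomer released from larger species, both unsaturated, she fits the decline of C/(C + D).

**3. How far can she trust the rate?**

It is approximate, because big complexes may be underrepresented. A known disulfide dimer should confirm that reduction worked. Support for masking comes from a single protein, so she should check whether her initial complex fraction really falls well below 0.9.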